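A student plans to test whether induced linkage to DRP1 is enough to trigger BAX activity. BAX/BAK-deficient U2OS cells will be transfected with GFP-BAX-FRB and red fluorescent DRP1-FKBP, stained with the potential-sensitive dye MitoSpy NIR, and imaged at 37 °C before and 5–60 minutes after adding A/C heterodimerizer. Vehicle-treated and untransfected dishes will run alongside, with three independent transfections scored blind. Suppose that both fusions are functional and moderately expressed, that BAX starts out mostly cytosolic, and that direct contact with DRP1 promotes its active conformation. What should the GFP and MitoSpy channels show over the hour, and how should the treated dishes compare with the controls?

I first wonder whether an hour is enough. At a typical few hundred nanomolar, the heterodimerizer should enter cells and couple the fusions within minutes. A 1 mL dish holds hundreds of picomoles, against roughly a picomole of fusion protein or less, so it won't run out. Diffusion across a cell takes seconds, and active BAX recruits more BAX, so even partial coupling should suffice. Pore formation takes minutes once started, with dye loss following over minutes to tens of minutes.

Could the tether simply concentrate BAX on mitochondria, as any anchor might? To dominate, that would need to deliver enough BAX to self-activate. But most DRP1 is cytosolic, with only a minority on mitochondria at any moment, so it is a poor anchor, and membrane-associated BAX can remain inactive. Given that DRP1 contact promotes activation, I don't expect crowding to be the main driver. A TOM20-FKBP comparison would support a claim of specificity, but wouldn't change this prediction.

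I therefore expect GFP-BAX in treated, doubly transfected cells to shift from diffuse cytosolic fluorescence into bright mitochondrial foci overlapping DRP1, beginning at roughly 5–20 minutes. MitoSpy should fade in those same cells with or shortly after focus formation, with the responding fraction rising over the hour. Vehicle dishes should mostly retain diffuse GFP and bright mitochondria, apart from occasional spontaneous activation. Untransfected cells should stay polarized, even with heterodimerizer. That pattern would show that induced linkage is sufficient to trigger BAX activity here.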